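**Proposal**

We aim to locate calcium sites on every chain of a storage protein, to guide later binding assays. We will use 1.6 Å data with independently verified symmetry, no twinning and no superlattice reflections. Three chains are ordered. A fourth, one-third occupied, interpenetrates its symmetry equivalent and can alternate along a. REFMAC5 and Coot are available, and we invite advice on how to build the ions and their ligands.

**Review**

Interpenetrating chains usually suggest a wrong space group, but yours is verified.

However, you will be inferring neighbours from an average of mutually exclusive arrangements. Things that look adjacent in such an average may never coexist. You could assemble a calcium site using ligands from both orientations of the fourth chain, and then assay a site that doesn't exist.

Please specify building in a provisional threefold supercell along a. Include the fourth chain once, avoiding its equivalents, and triplicate the rest, all at unit occupancy. Reindex to (3h, k, l), keeping existing free-R assignments and flagging unmeasured reflections too. REFMAC5 will fill those terms, untangling the two orientations. Recopy the ordered chains from one master each round. Difference peaks will still recur at the original spacing, so allocate ions by coordination chemistry. For deposition, collapse to the measured cell, give the fourth chain and its ions occupancy 0.33, and refine against the original data.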